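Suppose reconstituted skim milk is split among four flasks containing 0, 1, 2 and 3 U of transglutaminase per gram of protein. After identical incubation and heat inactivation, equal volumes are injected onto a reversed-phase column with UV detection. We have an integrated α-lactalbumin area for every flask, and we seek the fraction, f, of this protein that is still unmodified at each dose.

Most people would divide the treated area by the control area and call that f. To see what this ratio measures, let C be the control concentration and k the detector response, so that A₀ = kC.

Treatment leaves fC as monomer but also generates cross-linked products. If a concentration X of these elutes in the same window, with equal response assumed, then A = k(fC + X). Hence:

A/A₀ = f + X/C.

One measurement now contains two unknowns. Converted casein can be several times as abundant as α-lactalbumin, so even slight overlap matters. Whenever X/C equals 1 − f, the loss is invisible, and whenever it is larger, the peak grows. Co-elution is the probable explanation for such growth, but X has not been quantified, so no standard correction exists.

We therefore need a separation that removes X. Non-reducing SDS-PAGE places the larger, cross-linked species away from the monomer. Load all four samples equally, calibrate band density against α-lactalbumin standards, and calculate:

f = treated monomer amount / control monomer amount.

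Without that independent measurement, f remains undetermined.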